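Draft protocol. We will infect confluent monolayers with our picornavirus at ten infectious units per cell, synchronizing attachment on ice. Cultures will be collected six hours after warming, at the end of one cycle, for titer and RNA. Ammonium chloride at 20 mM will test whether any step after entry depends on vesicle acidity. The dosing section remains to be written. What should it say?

Comments. The steps under test are spread over hours, which invites one exposure covering them all. However, an effect can wear off with its agent still present. Zebrafish larvae in a daily renewed kinase inhibitor can recover the very phosphorylation it blocks, possibly through feedback. If these monolayers adjust too, early dosing will make later viral steps look insensitive.

Continuous treatment does not test every interval it spans. It can give normal yields although the same dose, begun during exponential growth, sharply depresses titer and RNA. The reason is unsettled. I suggest the following.

1. Locate the exponential rise on your own growth curve.
2. Dose separate cultures after adsorption and then hourly into the plateau, matching medium changes in controls.
3. Sample at addition and at the common harvest, and calculate log10(treated/control).
4. Measure vesicle pH under early and late dosing, and repeat any inhibitory addition with bafilomycin before attributing it to acidity.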